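Why might a signal survive the loss of its supposed source?

On endothelial cells in serum, two different proteases trim the protein annexin A2 to almost the same size. Inhibit either one and a blot still shows trimmed protein, as though that enzyme did nothing.

In mouse nerves, 10 mM lidocaine releases a signalling peptide only if particular ion channels are present. At 30 mM, release occurs without them, partly through internal calcium stores. Neither readout reveals which mechanism was working.

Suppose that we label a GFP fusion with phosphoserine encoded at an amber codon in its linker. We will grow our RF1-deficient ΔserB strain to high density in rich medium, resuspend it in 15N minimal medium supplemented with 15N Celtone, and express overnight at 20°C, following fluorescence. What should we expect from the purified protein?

Fluorescence reports only that a chain was completed, so it will hold up if another mechanism takes over. Here near-cognate tRNAs are the second protease or the calcium stores: without release factor 1, they read the amber codon as an ordinary amino acid. Expect bright cells and a good yield, with up to 90% of the protein lacking phosphate.

As with lidocaine, the remedy is to choose conditions favouring the intended route. For this strain, replace high-density labelling as follows.

1. Dilute an overnight non-inducing starter 1:100 into complete labelled medium, and never concentrate the cells.
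2. Induce with 1 mM IPTG at OD600 0.6–0.8.
3. Express at 37°C, going towards 25°C only if solubility demands it.
4. Run a Phos-tag gel beside unphosphorylated protein. Look for about 80–90% shifted at 37°C, allowing that sites may differ.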